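When a drug disappears from a tube of liver enzymes, has it been metabolised? A greasy drug can also vanish without metabolism, by amounts that differ between preparations for unknown reasons. A control borrowed from another preparation can therefore invent turnover, whereas measuring the products tests it directly.

Silicone sheets used to sample pollutants in tissue pose a similar problem. They absorb fat, whose pollutants are then credited to the silicone. Organs give up different amounts, possibly because their fats differ, so each sheet needs its own correction. In both cases, an unwanted contribution varies between the very things being compared.

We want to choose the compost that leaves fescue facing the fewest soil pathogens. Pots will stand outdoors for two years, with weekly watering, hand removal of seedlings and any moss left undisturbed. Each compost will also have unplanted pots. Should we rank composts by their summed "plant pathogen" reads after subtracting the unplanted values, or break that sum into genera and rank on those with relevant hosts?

The first option trusts a blank to reproduce everything irrelevant in a total. Whatever the blank lacks stays in the answer. Here, parasites of other plants are the counterpart of the lost drug and absorbed fat, and unplanted pots, with different shade and moisture, are the borrowed control. A compost that favours moss could be wrongly rejected. Unlike fat, however, the extra material is already itemised in the data.

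Take the second option. A single fungus such as Eocronartium, whose likely host is moss, can dominate the difference despite weeding, even when missing from unplanted pots. Divide each taxon's between-compost difference in mean relative abundance by the whole guild's difference. Check the hosts of the largest contributors, then compare results with and without the dominant taxon and specialists on other plants. Base the choice on plausible fescue pathogens, retaining the dominant taxon if it is one.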